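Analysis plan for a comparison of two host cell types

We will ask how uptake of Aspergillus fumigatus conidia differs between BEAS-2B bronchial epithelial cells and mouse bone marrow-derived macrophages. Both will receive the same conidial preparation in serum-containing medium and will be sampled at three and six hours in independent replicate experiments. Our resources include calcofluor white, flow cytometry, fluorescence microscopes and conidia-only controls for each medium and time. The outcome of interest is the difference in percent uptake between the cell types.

Primary measurement. Uptake will be scored by three-dimensional position in both cell types. Calcofluor exclusion is unsuitable for the epithelial arm, where most conidia are classed as dye-negative while they remain outside the cells. Gates from conidia-only controls give this error despite matching for medium and time, as those controls contain no host cells. BEAS-2B cells would appear far more active than they are, distorting the comparison. It has not been established whether macrophage cocultures are affected, so that arm will be checked as well.

Sample preparation. Conidia for imaging will be stained with calcofluor before inoculation. Because this treatment could conceivably alter uptake, one stained batch will serve both arms of each experiment. At each time, cultures will be washed in the same way, fixed, and given fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes to label host membranes.

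Scoring. Confocal z-stacks will cover every scored cell from base to apex. Single planes will not be accepted, since they can make an attached conidium look ingested. Only conidia contained by the cell boundary in three dimensions will be recorded as internal.

Calculation. Percent uptake will equal 100 × internal conidia ÷ (internal + surface-attached conidia). The inoculum will not be the denominator, because many conidia leave with the washes. For each time, we will subtract the epithelial value from the macrophage value within each experiment and report the mean difference with its confidence interval.

Check of the flow assay. Parallel three-hour cocultures of each cell type will receive unlabeled conidia, followed by calcofluor, lysis and cytometry. A dye-negative fraction well above the corresponding imaged fraction will be read as overcounting. No correction factor will be derived, because the methods sample different populations. Reliable external staining and agreement with imaging would justify flow for later work on macrophages alone. The comparison between cell types will rest on the confocal counts.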